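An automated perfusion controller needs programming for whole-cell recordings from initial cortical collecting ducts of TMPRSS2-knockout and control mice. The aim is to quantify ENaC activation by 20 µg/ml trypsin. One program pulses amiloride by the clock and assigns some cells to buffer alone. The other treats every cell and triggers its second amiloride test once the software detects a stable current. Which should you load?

A stability-triggered result would understate activation, since responding currents usually peak within 3–5 minutes and then decline. Without buffer runs, it would also attribute this segment's spontaneous rise to trypsin.

Load the clock-based program. Use 10–15-minute trial runs to verify peak timing and drift in both genotypes, then set one early reading for all cells, normally +3 minutes. Have the software divide the amiloride-sensitive current at that time by the value at −1 minute. From every treated cell's ratio, deduct the mean buffer-only ratio for its genotype.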